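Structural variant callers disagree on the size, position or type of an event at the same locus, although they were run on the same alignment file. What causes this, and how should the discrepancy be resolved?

Usually the callers have found the same event but describe it differently, because they use different evidence and conventions. Resolve it by reconstructing the alternative allele from the reads, since majority voting can favour shared errors.

The main causes, roughly in order of likelihood, are these:

1. Repeats or microhomology make several breakpoint positions equally valid. Left-align sequence-resolved calls, and in tandem repeats compare total allele length.
2. The evidence differs in resolution. Split reads can give exact bases, discordant pairs give approximate intervals, and depth is limited by bin size. Check CIPOS, CIEND and IMPRECISE, and favour assembled or split-read breakpoints anchored in unique sequence.
3. The same allele has different labels. A tandem duplication may be reported as an insertion, or an inversion as breakend records. Compare junction orientations and map any inserted sequence.
4. The event is complex, or the two haplotypes differ. Each caller then reports a fragment or an average, so phase the reads and consider neighbouring calls together.
5. Coverage or mapping is poor, so different filters retain different reads. Compare support using similar thresholds, such as mapping quality 20.
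6. The sample carries sequence that the reference lacks. Its reads can pile up on a short matching repeat at an intact site, clipped sharply where the match ends, giving a misplaced or oversized call. Search the aligned and clipped portions against the genome, looking for a repeat shared between sites or clipped sequence with no match.

The quickest way to distinguish these is to open the locus in IGV with soft clips, supplementary alignments and a repeat track visible. A heterozygous deletion should roughly halve depth, and a heterozygous duplication should raise it by half. A balanced inversion leaves depth unchanged, with same-strand read pairs at both ends.

If it remains unclear, assemble the local reads, align the contigs with minimap2 and inspect a dot plot. Remapping to a reference containing the right allele should let supporting reads from every candidate site align without systematic clipping. Confirm important events at each site by junction PCR and Sanger sequencing, or with long reads spanning the repeat.

For whole callsets, match calls with Truvari or Jasmine. A 500 bp distance and 70% size similarity are reasonable starting points in Truvari, but keep the original records, because merging can collapse distinct alleles.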